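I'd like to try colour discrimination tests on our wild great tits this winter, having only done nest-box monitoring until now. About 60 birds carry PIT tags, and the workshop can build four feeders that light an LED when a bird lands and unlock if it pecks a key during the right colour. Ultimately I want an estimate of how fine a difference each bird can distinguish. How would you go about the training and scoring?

I'd train a go/no-go task on one easy colour pair, then mix in harder colours and fit a psychometric curve per bird. Have the feeders share each bird's progress by PIT tag, with perches that admit one bird at a time.

Start with about a week of open feeders, then require a key peck, then a peck during the rewarded colour. Add the unrewarded colour on half the trials, at random. Try a three-second response window, a sunflower chip for hits and a 15-second lockout for false alarms. Advance birds at 80% correct over two 40-trial blocks, and counterbalance the rewarded colour.

For testing, use five or six colour differences, keeping a third of trials easy to sustain motivation and measure lapses. Aim for 40 or more trials per difference. Calculate d′ at each and take d′ = 1 as threshold, which separates sensitivity from eagerness to peck. Fleeting landings may not be feeding attempts and can lower d′. If they form a distinct peak in perch times, score them as aborted trials, using one cutoff for all colours. Report thresholds with and without them, since leaving can also be a correct rejection. Expect only some birds to finish. If visits are scarce, a staircase needs fewer trials.

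Measure the LEDs with a spectrometer, outdoors because output shifts with temperature, and randomise intensity so brightness isn't a cue. Mixing two LEDs behind a diffuser gives fine steps, which you can express in a blue tit visual model. Log ambient light, and check permits before piloting one feeder.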